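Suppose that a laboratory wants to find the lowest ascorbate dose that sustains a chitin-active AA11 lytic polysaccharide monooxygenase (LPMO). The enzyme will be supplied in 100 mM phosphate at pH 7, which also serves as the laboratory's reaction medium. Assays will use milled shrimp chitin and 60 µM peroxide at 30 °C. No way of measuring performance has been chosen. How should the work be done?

The design lowers one reactant while leaving a background component high and fixed. As the imbalance grows, even a poor competitor can get in the way. Something comparable occurs in staining plant cell walls, where concentrated salt probably weakens the grip of certain antibodies and makes their target appear rare.

Here ascorbate must reduce the enzyme's copper amid a great excess of phosphate. If phosphate interferes, the laboratory will overestimate the dose that the enzyme needs. Sensitivity differs between LPMOs, so for this enzyme it remains a possibility to check.

Where phosphate does act, it can slow reduction by a factor of about ten and speed inactivation during peroxide turnover. One reduction supports many cleavages, so the first effect stays hidden until re-reduction becomes limiting, exactly the region that this study seeks.

Exchange some enzyme into MOPS, and titrate ascorbate from 25 to 800 µM in both buffers at matched pH. Follow complete curves with a peroxide electrode. Extract initial rates, and diagnose inactivation by adding fresh enzyme when consumption ends prematurely. If possible, measure reduction directly by anaerobic stopped-flow fluorescence. Quote the minimum dose with its buffer, keeping reduction, initial rate and lifetime as separate results.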